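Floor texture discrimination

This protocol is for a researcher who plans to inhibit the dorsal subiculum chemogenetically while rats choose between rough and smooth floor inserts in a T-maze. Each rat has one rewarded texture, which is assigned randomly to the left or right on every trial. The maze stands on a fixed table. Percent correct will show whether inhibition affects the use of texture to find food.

1. Check what defines a correct choice. In spatial alternation, a stationary maze misses a subicular deficit that rotation uncovers, perhaps because the arms themselves offer substitute cues. Here, using a cue within the maze is the ability under test, and room position predicts nothing. Rotation is unnecessary.
2. Reward rough for half of each group and smooth for the rest, so that natural preferences are balanced.
3. Lift and replace both inserts on every trial, even when their sides stay the same, so that handling sounds give nothing away.
4. Clean the inserts and place inaccessible food at both wells, so that scent does not identify the reward.
5. Train to stable accuracy before dosing, to separate performance from learning.
6. Give inhibitory-virus and control-virus rats both ligand and vehicle in counterbalanced order, to distinguish inhibition from drug and practice effects.
7. Test the virus-by-drug interaction, which asks whether the ligand affects the inhibitory group more. Leave the maze on its table and run the discrimination as usual.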